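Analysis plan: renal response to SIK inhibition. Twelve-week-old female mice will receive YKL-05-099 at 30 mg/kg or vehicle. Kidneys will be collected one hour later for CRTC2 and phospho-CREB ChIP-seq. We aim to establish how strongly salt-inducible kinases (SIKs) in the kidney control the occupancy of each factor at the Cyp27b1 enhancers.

Drug versus vehicle cannot settle this alone. YKL-05-099 can raise parathyroid hormone (PTH), which acts upstream of SIKs and can increase enhancer phospho-CREB severalfold. Reports of this PTH rise are mixed, so we will check it in our mice.

Two additions matter most. We will measure serum PTH and the suppressor FGF23 from 30 minutes to 24 hours, including one and three hours, even if calcium and phosphate are normal. We will also test the structurally unrelated inhibitor SK-124 against its own vehicle, verifying that it recruits CRTC2 while leaving PTH unchanged.

PTH-injected controls will have their own time course, including 30 minutes, because their phospho-CREB signal can be gone by one hour.

For each enhancer, we will divide treated by vehicle normalized read density and inspect raw counts for low baselines. Changes shared by both inhibitors will be classed as probably on-target. Changes confined to PTH and a PTH-raising inhibitor will be classed as probably indirect. Since the compounds may also differ in potency or selectivity, we will test these assignments by blocking the PTH receptor, which should remove only the indirect effects.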